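A test misses real events when its signal requires something beyond the event itself.

BioID finds a protein's neighbours by having an attached enzyme mark them with biotin. A neighbour must also accept the mark, and some stay faint however close they sit, possibly for lack of exposed lysines.

Similarly, c-fos staining reveals stimulated neurons only if they make that protein. In mouse hunger neurons, an engineered Gs-coupled receptor can drive feeding without detectably raising it, for unknown reasons.

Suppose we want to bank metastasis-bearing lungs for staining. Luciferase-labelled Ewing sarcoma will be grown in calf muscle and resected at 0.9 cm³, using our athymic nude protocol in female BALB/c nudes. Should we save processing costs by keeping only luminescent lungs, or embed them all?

Selection by light also has a second requirement: deposits must grow large enough to see. Like a faint neighbour or an unstained neuron, a lightly colonised lung would be rejected, and useful tissue lost.

Ewing cells that light up athymic nude lungs can leave BALB/c nude lungs dark although about 60% contain metastases. The lesions are smaller, probably through slower growth, without evidently affecting fewer mice. Laboratories' results differ, so embed everything and check:

1. Begin with about ten untreated mice.
2. Image and fix every lung, however normal it looks.
3. Select blocks from evenly spaced haematoxylin and eosin sections, cutting further levels from negatives.
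4. Calculate how many mice the bank needs from histological incidence.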